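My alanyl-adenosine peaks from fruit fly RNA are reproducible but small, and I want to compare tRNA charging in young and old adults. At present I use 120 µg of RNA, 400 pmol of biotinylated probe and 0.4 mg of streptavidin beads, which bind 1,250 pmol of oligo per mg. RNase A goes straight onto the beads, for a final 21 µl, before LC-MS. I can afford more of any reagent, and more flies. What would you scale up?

Collect more flies and try 240 µg of RNA for both ages. Leave the beads alone, because 1.25 × probe ÷ capacity gives exactly your 0.4 mg. With the probe already accommodated, doubling the pellet would catch little extra tRNA and could shrink your peaks to well under half, possibly by hampering RNase in that tiny volume. Extra probe is not a dependable fix either.

The bead guidance rests on sparse evidence, so check 0.2, 0.4 and 0.8 mg on one extract, three tubes apiece, and stick with the lowest that performs about as well as the best.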